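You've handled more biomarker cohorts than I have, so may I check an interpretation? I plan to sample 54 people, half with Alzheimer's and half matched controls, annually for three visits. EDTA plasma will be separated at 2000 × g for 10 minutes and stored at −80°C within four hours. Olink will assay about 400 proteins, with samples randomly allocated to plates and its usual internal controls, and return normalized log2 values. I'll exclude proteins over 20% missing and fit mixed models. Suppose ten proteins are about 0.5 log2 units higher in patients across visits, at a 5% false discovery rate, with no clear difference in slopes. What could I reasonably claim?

A difference of 0.5 log2 units is about 1.4-fold on the assay's relative scale. Could well or plate variation produce that? Technical variation for Olink is typically around 10 to 20%, or roughly 0.15 to 0.3 log2 units per measurement. With 27 people per group, that contributes only about 0.04 to 0.08 to the standard error of the difference, even before averaging visits. Random allocation also means that plate shifts fall on both groups, so I wouldn't put your result down to assay noise.

The slopes tell you less. Three annual visits span just two years, and a modest divergence could go undetected in 54 people, so I'd give the confidence intervals for the slope differences.

You can reasonably claim that ten plasma proteins are associated with Alzheimer's in this cohort, with relative levels about 40% higher than in matched controls across visits at a 5% false discovery rate, and no clear evidence that the gap widened or narrowed during follow-up.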